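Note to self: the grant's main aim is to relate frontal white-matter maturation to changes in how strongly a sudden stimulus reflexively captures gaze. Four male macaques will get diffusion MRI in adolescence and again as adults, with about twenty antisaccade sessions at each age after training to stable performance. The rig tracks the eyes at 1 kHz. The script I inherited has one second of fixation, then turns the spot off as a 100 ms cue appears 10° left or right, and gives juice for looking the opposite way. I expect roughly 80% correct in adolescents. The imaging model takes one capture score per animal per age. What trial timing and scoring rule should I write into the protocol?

The inherited script gives a standard antisaccade task, and the easy score is the fraction of first saccades toward the cue. Twenty sessions would estimate a 20% error rate precisely, and 1 kHz tracking is ample. Training to stability should also limit simple practice effects.

But imagine the adults make fewer errors, the imaging is clean, and my conclusion about capture is still wrong. The likeliest reason is that the monkeys can choose when to move. A cue pulls gaze most strongly for a brief period, roughly 100 ms after onset, before the rule takes over, although results on this timing differ between labs. An adult that waits slightly longer could make far fewer errors with exactly the same reflex.

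That seems a real risk here. Nothing in the script forces an early response, and 80% correct suggests that most saccades already start after the vulnerable period. Adding latency as a covariate cannot recover a period I barely sampled. A fixed gap would produce more errors, but would still allow waiting.

I therefore need movements already being prepared when the cue arrives. If fixation offset starts a deadline and the cue follows unpredictably, I can sort trials by the time from cue onset to saccade onset. Accuracy should begin at chance, dip as the cue captures gaze, and then recover. The depth of that dip separates capture from waiting much better than overall errors do.

I'll write in that urgent version, keeping the fixation period and the 100 ms cue at 10°. Fixation offset will be the go signal, the cue will follow after a random 0 to 350 ms, and juice will require a saccade to the opposite side starting within about 450 ms of go. Pooling sessions for each animal and age, and including unrewarded saccades, I'll fit accuracy against cue viewing time and score capture as 0.5 minus the curve's minimum. Before freezing the protocol, I'll check in a pilot that the dip is well sampled and not pinned at zero accuracy. I'm fairly confident this measures capture better, though much less sure that capture will change with age.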